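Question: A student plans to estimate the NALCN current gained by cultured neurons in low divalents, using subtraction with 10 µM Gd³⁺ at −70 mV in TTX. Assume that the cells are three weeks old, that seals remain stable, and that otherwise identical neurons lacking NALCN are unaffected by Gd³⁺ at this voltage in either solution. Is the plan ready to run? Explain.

Model answer: Assigning a blocker's entire effect to one channel fails if the blocker also removes another current. That probably happens in neocortical cultures, where low divalents appear to recruit a Gd³⁺-sensitive outward current that masks NALCN near rest.

Such masking requires a second Gd³⁺-sensitive current, which would remain visible in cells without NALCN. Here those cells have none, at the same voltage and in the same solutions, so nothing is available to offset NALCN in the subtraction.

The plan is ready. The student should measure the low-minus-normal current at −70 mV, subtract the corresponding shift in Gd³⁺, and report the remainder as the NALCN gain.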